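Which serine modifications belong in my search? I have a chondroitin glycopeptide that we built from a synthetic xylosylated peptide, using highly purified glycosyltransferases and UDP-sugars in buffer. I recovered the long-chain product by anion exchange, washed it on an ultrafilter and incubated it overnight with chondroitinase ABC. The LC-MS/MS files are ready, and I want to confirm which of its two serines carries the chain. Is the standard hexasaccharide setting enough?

Yes, set 993.2809 Da as a variable modification on serine and run the ordinary search. That is the unsaturated hexasaccharide left by complete digestion. Your synthesis had no sulfation step, so the unsulfated form is the one to expect.

A hexasaccharide search becomes unreliable when the chains have been enriched from conditioned culture medium. DNA and RNA released by cells follow them through anion exchange and inhibit chondroitinase ABC, which can leave mostly octasaccharides, 379.1115 Da heavier. Such material calls for a nuclease before the lyase, or a search that includes longer remnants. Your chain was assembled from purified components, so the column had no cellular nucleic acid to concentrate. You have no reason to add a nuclease or repeat the digest.

Check the precursor mass and isotope pattern, then confirm the glycan and peptide fragments. To choose between the two serines, look for backbone cleavage between them in fragments that retain at least part of the sugar. If there are none, report the peptide as modified and the position as unresolved.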